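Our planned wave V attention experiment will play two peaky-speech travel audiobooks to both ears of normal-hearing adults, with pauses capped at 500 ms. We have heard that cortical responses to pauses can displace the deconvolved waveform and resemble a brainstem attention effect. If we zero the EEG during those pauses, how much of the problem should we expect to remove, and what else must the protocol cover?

For this material, expect masking to remove the slow shift well enough for the attended and ignored baselines to agree. That does not establish that shorter gaps contribute nothing, or that the same mask would handle uncapped pauses.

1. Schedule each passage as both target and distractor, counterbalancing order. Masking cannot correct story differences, which can approach twofold in brainstem cross-correlation responses from one narrator, though they can be much smaller.
2. Filter the continuous EEG causally at 30–2000 Hz with a first-order Butterworth, then epoch and correct clock drift so that audio and EEG align.
3. Locate silences exceeding 490 ms in each book's own track, because the mixture hides them.
4. Zero the EEG during all of them without deleting samples, and deconvolve both books from this one recording. This keeps activity during those pauses from smearing across zero lag.
5. Confirm that the baselines match at negative lags, where the shift begins.
6. Low-pass at 500 Hz with zero phase and compare the 4–9 ms maxima. Expect no detectable wave V change, and assess a null result with a Bayes factor.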